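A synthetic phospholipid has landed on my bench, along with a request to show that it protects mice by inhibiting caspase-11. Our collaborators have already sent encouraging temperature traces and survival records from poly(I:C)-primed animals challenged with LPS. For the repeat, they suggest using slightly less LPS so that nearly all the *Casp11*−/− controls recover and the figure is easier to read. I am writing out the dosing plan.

First I must find the lowest LPS dose at which primed *Tlr4*−/− mice reliably reach humane endpoints, following them for more than two days. I will explore around 25 mg/kg in PBS, since that estimate is too lightly supported to adopt untested. Gentler challenges can remain TLR4-dependent after poly(I:C), so the prettier figure might merely show our lipid antagonizing that receptor. Losing most *Casp11*−/− controls is acceptable as long as they keep an advantage. The lipid must then beat vehicle in TLR4-deficient mice as well as in wild types.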